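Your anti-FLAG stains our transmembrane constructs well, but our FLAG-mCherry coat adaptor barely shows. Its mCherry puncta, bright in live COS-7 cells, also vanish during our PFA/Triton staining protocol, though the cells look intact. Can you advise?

Most likely the adaptor is being washed out. Coat adaptors bind membranes only transiently, so Triton can extract them even after PFA. Losing mCherry too points away from the antibody.

Watch one field through each step to see when the puncta go:

- If they vanish in Triton, fix in fresh 4% PFA for 20 minutes and substitute 0.05% saponin, keeping it in the antibody solutions. Milder detergent may not suffice, so also try anchoring the adaptor with fresh MBS, an amine-to-thiol crosslinker: 400 µM for 20 minutes before PFA, then 200 µM during fixation. These plant cell conditions may not transfer, so compare with and without.
- If they vanish in PFA, the coats are probably disassembling before crosslinking. Skip the PBS rinse and add fixative at 37°C.
- If none of this helps, try methanol for five minutes at −20°C, judging by FLAG because mCherry may dim.

Should puncta survive but FLAG stay weak, the tag may be masked, so use anti-mCherry.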